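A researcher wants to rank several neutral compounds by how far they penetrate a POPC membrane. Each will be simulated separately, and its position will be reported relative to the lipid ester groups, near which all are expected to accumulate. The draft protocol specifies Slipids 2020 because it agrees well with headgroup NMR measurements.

The esters serve as the ruler here, so why does the release matter? The 2020 parameters collapse their two depths into one and roughly quadruple sn-1 order error, while preserving area per lipid.

How can this be detected? Simulate pure POPC with the original and updated parameters. Compare upper-chain order against NMR, watching for sn-1 C2 or C3 hydrogens split by more than 0.02. Check that the sn-1 ester sits deeper than sn-2 beyond sampling error.

Which release is preferable? Expect the original to do better. Since solute effects remain unverified, rerun decisive compounds with both.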